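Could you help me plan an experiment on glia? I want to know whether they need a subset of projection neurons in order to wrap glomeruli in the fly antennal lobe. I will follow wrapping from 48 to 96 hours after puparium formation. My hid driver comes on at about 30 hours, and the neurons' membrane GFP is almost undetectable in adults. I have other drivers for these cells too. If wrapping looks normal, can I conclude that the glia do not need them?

The standard approach is to switch on hid shortly beforehand and confirm loss in adults, but that cannot tell you what the glia encountered. Hid must accumulate, the neurons must die, and their remnants must be removed. Provisionally, expect half the signal to remain two days after onset, which for you is well into wrapping. Normal wrapping could simply mean that the cues were still there.

1. Add a driver that starts by 12 hours, a day and a half before your window, and preferably earlier. Test it even if its adult ablation looks identical to your current line's.

2. For each driver, prepare animals with hid plus membrane GFP and controls with GFP alone. Label the glia independently.

3. Collect both groups at 48, 72 and 96 hours and as adults. Counterstain the neuropil, and image the same glomeruli at the same depth.

4. For each brain, compute R = mean GFP / mean counterstain. At each age, compute loss = 1 − mean R(ablated) / mean R(control). Use controls of that age, since adult controls would mix ablation with changes in expression.

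5. Choose the driver that leaves the least signal between 48 and 96 hours. This decision matters most. Confirm that glomeruli still form and olfactory axons reach their targets, because very early killing can disrupt the structure you want to study.

6. Compare wrapping between drivers. A stronger defect with earlier removal suggests that lingering material concealed a requirement, although the drivers may also differ in strength. Normal wrapping supports independence only over the hours when the neurons were largely gone.

The timing estimate comes from limited evidence in one visual neuron type, and your cells may clear faster. Your time course will settle that. GFP includes both living cells and debris, so add soma counts or caspase staining if you need to distinguish them.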